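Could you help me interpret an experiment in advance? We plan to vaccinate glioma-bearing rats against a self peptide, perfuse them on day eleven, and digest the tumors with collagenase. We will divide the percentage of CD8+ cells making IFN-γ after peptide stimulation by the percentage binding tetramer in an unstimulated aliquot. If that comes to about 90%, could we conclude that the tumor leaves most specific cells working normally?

Most people would worry about blood cells contaminating the tumor, but your perfusion limits that. I am more concerned that your total depends on a label that affected cells may stop displaying. Whenever that happens, damage removes cases from the count, and the remainder looks reassuring.

Microscopists meet this with an actin-stabilising drug that, for unknown reasons, strips the scaffold protein spectrin from stretches of nerve fibre. Scoring only the stained stretches exaggerates how well the drug protects the scaffold.

Your label is tetramer binding. In recently vaccinated mice with melanoma, it misses tumor T cells that abundant peptide can still trigger, probably because their receptors are sparse or bind weakly. If rats are similar, your denominator will shrink, and you could declare impaired cells healthy.

So no, tetramer counts are not a safe total for a functional fraction. Run both assays on tumor and matched blood, stimulating with about 1 µg/mL peptide for five hours. Fewer tetramer-positive than IFN-γ-positive cells in tumor alone would support my suspicion, although agreement would not prove either count complete. Judge function against spleen, using tenfold peptide dilutions, IFN-γ brightness per responder, and the degranulation marker CD107a.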